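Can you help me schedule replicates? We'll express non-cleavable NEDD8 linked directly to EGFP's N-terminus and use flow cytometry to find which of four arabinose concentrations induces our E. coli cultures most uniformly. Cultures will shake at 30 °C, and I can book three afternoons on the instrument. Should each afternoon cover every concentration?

You're reading expression through a tag with another domain right against it, and such neighbours can leave a tag dim however much is made. In mammalian cells this fusion is nearly dark, probably from impaired folding or maturation, and needs a spacer before flow can track its accumulation. But the defect depends on the host. In E. coli the direct fusion is fully bright, so you needn't set aside time for recloning or extra calibration.

Yes, run all four concentrations and an uninduced control each afternoon, starting from a fresh colony each time. Keep induction time and detector settings constant. Compare the fraction of positive cells and the spread of fluorescence, treating the three days as your replicates.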